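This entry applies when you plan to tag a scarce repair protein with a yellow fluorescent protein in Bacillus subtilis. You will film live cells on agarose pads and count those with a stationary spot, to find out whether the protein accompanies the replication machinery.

1. Build a strain expressing the tag alone from the target's expression signals. In growing E. coli, free Venus can give fork-like spots in about 30% of cells, which untagged controls miss.
2. Measure your own background, since labs' results differ and the effect is unproven in Bacillus.
3. Match brightness and settings, because mismatches can mimic or hide binding.
4. Include non-replicating fusion cells to test replication dependence.
5. Score blind in at least three experiments, and claim fork binding only when the fusion exceeds both controls beyond replicate variation.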